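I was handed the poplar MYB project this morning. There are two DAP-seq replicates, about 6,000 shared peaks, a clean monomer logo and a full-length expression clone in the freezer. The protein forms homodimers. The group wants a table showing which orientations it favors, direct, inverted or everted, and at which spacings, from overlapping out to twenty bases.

I can count consensus pairs against a background that preserves monomer abundance, and that will cover the wide gaps. What would an empty cell at 0–1 bp mean, though? One half of such a site might look nothing like my logo, and the table's biggest entry would read as zero. I'll mark empty tight and overlapping cells as unresolved.

To fill them I need whole-site matrices, learned without a template, possibly several per arrangement. My peaks will undersample motifs that long, so I'll request long-insert SELEX using the intact clone. Meanwhile I can orient single matches, look for words enriched at fixed offsets, and build matrices from those subsets. That shortcut is untested, so I'll hold peaks back for validation.

Each candidate must beat shuffled peaks at p = 0.00001. It must also lose most of its matches when I change the odd half's informative bases, or I may just be rediscovering the monomer. Survivors get a precision–recall comparison with monomer-only scoring, then a gel shift beside a single-site probe. A paralog's result won't settle this.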